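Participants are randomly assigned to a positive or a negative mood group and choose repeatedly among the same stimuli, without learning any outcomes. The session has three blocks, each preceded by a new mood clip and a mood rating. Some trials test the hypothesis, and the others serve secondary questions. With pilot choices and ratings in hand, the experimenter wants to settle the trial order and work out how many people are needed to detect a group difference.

The telling detail is that two of the three blocks follow a repeat induction. Fresh clips can keep moving ratings while their influence on choices shrinks sharply, so trials in different blocks carry different amounts of signal.

Let d be the first-block group difference in choice proportions, and suppose each block retains a fraction λ of the preceding effect. Block b then contributes d × λ^(b−1). If it holds a share w_b of the critical trials, the pooled difference is dR, where

R = Σ w_b × λ^(b−1).

Required sample size varies inversely with the squared effect, so it scales as 1/R². Equal thirds give R = (1 + λ + λ²)/3. Assuming λ = 0.45 gives R = 0.55 and roughly triples recruitment. Even λ = 0.7 nearly doubles it.

R is largest when w_1 = 1. Therefore, put the critical trials in the first block with only essential fillers, and let any overflow open the second. Secondary trials go later, where they will probably understate mood effects.

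Extra trials also reduce noise. A person's choice proportion over n critical trials has variance of about τ² + p(1−p)/n, where p is the average proportion and τ² is the within-group variance of true proportions. Estimate these from the pilot and choose the schedule maximizing R/√(τ² + p(1−p)/n).

Preregister the first-block contrast as primary. If critical trials span blocks, counterbalance items and fit a mixed-effects logistic regression with group, block and their interaction, coding the first block as zero so that the group coefficient estimates the initial effect. In a computational model, multiply the mood term by λ^(b−1) and compare against λ = 1.

This decay curve rests on limited evidence, and its cause is unknown. Plot choice differences by block and by position within blocks, and pilot blocks longer than about 30 trials. Spread trials out if the effect proves stable or its time course is your question.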